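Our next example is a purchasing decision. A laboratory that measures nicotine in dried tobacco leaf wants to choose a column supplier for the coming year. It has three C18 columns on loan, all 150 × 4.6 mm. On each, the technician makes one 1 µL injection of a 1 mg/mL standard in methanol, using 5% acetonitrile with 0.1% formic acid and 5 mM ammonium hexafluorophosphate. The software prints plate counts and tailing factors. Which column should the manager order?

Repeat the measurements with 20 mM salt in the aqueous component and the standard dissolved in mobile phase, and only then rank the columns.

Why go to that trouble? Both plate count and tailing describe peak shape. When a sparse chaotropic counterion is doing the retaining, a methanolic sample can spoil that shape by a different amount on every run. The apparent winner may simply have had the luckiest injection. You may object that one microliter is less than 0.1% of the void volume. Here, even that can be too much.

If the laboratory is obliged to keep its eluent and solvent, it should halve the injection to 0.5 µL. Either way, have the technician superimpose about six runs per column, using the solvent, volume and highest concentration intended for routine work. Look for steady widths, tailing and areas, with no shoulders coming and going. Then compare average performance against the scatter.

Remember that we lack a proven mechanism, and that these settings have not been established across brands. Each column therefore needs its own check.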